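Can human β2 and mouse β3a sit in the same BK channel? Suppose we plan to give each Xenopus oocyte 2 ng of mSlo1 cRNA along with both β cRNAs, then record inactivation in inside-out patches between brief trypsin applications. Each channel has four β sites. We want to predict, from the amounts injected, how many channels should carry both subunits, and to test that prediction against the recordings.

Begin with how a site gets filled. Injected amounts Q2 of β2 and Q3 of β3a compete unequally in oocytes, even though β3a alone can fill nearly every site. Give β2 a weight s per unit of cRNA. The contributions are then sQ2 and Q3, and the chance that an occupied site holds β2 is

p = sQ2/(sQ2 + Q3).

With four sites filled randomly, the fraction of channels carrying both is 1 − p⁴ − (1 − p)⁴. Under complete segregation it is zero.

Using the injected fraction amounts to assuming s = 1, whereas s is roughly six. Equal injections therefore put p near 0.86, and the predicted mixed population drops from almost nine tenths to under half. An uncorrected test could reject a correct model.

To bring p toward the middle of its range, combine 2 ng of β2 with 8, 16, 24 or 48 ng of β3a, keeping stocks and oocyte batch constant. Measure digestion time constants for each subunit separately. Then fit each model across all four digestion time courses with one common s, and let that comparison decide whether the subunits share channels.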